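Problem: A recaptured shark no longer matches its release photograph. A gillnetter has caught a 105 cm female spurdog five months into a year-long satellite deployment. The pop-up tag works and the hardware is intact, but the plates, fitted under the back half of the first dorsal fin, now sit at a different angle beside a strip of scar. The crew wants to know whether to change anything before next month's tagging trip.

Likely cause: The wires are moving through the thin muscle, probably pulled by the trailing tag. Such mounts can survive a half-year deployment, yet come away at around six to seven months. Keeping clear of the spine leaves both wires without a firm anchor.

Remedy: Seat the front wire in the cartilage at the base of the first dorsal spine.

1. Establish the needle path on a dead spurdog of the same size, as there is no standard depth.
2. Line up the front holes of both padded plates with the spine's base.
3. Send a hollow needle across through the firm cartilage just where the spine starts, staying off the hard spine and above the vertebrae.
4. Insert the rear needle parallel, through muscle, one hole spacing behind.
5. Feed through 0.8 mm stainless steel wires, fasten the plates and keep the harness only as long as fin clearance requires.

Follow-up: Keep photographing recaptures, and separate shedding from capture, sensor faults and possible deaths. This fix rests on little field experience and is untested on smaller animals or beyond a year.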